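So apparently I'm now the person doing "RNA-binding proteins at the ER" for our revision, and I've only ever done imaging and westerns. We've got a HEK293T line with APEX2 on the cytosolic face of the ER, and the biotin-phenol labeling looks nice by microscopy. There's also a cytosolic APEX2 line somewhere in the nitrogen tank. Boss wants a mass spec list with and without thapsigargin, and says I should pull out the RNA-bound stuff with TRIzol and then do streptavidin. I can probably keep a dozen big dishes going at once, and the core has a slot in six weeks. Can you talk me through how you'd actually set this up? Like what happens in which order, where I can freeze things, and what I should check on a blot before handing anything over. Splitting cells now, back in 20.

Your boss's order works, but it needs crosslinking first. I'd use mild formaldehyde, because UV leaves much less protein for the streptavidin step. Run both lines with and without thapsigargin, two 15 cm dishes each, plus uncrosslinked and no-peroxide controls, on three separate days. Thaw the cytosolic line today and pilot by week two.

1. Give thapsigargin (try 1 µM, one hour), adding 500 µM biotin-phenol for the last 30 minutes.
2. Add 1 mM H2O2 for one minute, then quench with ascorbate and Trolox. Always label before fixing, to preserve spatial specificity.
3. Rinse with PBS, fix in 0.1% formaldehyde for 10 minutes at room temperature, and quench with 125 mM glycine for 5 minutes.
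4. Save some input and lyse in TRIzol. You can freeze here at −80°C.
5. Purify the interphase three times, heat at 95°C for 20 minutes, cool, digest with RNase, re-extract, and methanol-precipitate the organic phase. Pellets also freeze.
6. Dissolve in SDS, dilute to 0.1%, bind streptavidin beads, and wash as the core specifies.

Before submitting, blot for peroxide-dependent biotinylation, RNase-dependent HuR recovery without histone H3 or actin, RRBP1 enrichment over the cytosolic line, and thapsigargin-induced phospho-eIF2α in inputs. Formaldehyde can capture indirect partners, so confirm key hits with UV (254 nm, 400 mJ/cm², uncovered).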